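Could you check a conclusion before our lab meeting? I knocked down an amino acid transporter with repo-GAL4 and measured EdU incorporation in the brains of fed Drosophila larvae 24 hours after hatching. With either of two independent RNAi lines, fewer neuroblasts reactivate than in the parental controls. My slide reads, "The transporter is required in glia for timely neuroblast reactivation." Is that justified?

Yes, keep the slide as written. Counting the subtypes that a driver labels matters when you attribute a phenotype to one kind of glia, because a supposedly subperineurial driver such as moody-GAL4 also reaches many neuropil glia at this age. You used the pan-glial driver repo-GAL4 and claim only a glial requirement, which holds whichever subtypes are responsible. Your independent RNAi lines make off-target effects unlikely, and the parental controls address effects of the insertions. Show the fraction of EdU-positive neuroblasts for each genotype, treating each larva as one replicate.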